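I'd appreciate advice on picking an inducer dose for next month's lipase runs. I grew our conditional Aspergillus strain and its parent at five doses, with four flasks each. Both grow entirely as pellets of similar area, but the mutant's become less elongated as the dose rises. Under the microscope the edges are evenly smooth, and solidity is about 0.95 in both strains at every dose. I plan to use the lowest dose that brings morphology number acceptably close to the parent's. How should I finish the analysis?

A quick ranking by morphology number would understate rescue if patches of returning hyphae lowered solidity and cancelled the improvement in aspect ratio. Your edges stay smooth and solidity is constant, so that cannot be happening. The score, roughly (solidity/aspect ratio)^1.5, directly follows the elongation you want to correct.

Go ahead as planned. Average morphology number within each flask, then calculate the gap from the parent at each dose, with intervals using flasks as replicates. Run the lipase cultures at the lowest dose whose interval lies within your tolerance.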